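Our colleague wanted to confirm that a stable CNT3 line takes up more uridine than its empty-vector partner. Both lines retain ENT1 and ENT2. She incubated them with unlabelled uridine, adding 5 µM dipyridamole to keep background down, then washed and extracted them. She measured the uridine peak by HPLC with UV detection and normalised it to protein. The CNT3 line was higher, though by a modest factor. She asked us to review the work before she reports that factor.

The factor may say as much about the inhibitor as about the line. A UV detector, like a mass spectrometer, cannot distinguish supplied uridine from the cells' own. Blocking both equilibrative transporters can raise the control proportionally more than the CNT3 signal, so a larger difference can come with a ratio about half as large. Trapping of cellular uridine is a plausible but untested explanation.

She should repeat the assay in both lines with no inhibitor, with 50 nM nitrobenzylthioinosine (NBMPR) to block ENT1, and with 5 µM dipyridamole. Each condition needs its own blanks without added uridine. If an inhibitor raises the blank, retention of endogenous uridine is likely.

For each condition, she should divide the CNT3 signal by the empty-vector signal and keep the condition with the widest ratio. Blanks should be reported separately, because subtracting them leaves a small, unstable denominator. NBMPR is the best starting choice for uridine, but that advice rests on one cell system, so her measured ratios should decide. A different substrate would need a fresh comparison.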